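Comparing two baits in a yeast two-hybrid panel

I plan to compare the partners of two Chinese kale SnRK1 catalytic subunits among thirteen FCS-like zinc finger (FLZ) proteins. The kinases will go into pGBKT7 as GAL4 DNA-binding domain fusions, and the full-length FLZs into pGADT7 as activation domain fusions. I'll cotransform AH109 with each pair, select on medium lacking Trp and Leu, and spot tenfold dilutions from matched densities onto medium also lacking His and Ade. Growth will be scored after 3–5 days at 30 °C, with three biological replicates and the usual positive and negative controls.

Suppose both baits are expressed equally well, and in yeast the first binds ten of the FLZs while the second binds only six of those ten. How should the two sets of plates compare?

The comparison assumes that growth means the same thing for both baits. Strain, vectors, preys and plating density are shared, and you have stipulated equal expression, so the question is what else the two kinases could do differently.

The main candidate is autoactivation. A kinase tethered to the promoter might switch on the reporters by itself, and this would not cancel between baits, because it depends on each protein's sequence. To obscure the pattern, however, it would have to support growth without both histidine and adenine. Slight HIS3 leakiness is common, but the ADE2 requirement makes your selection fairly stringent. Each bait paired with empty pGADT7, among your usual negative controls, will reveal any such background.

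The other candidate is an unequal effect on yeast growth. SnRK1 is related to yeast Snf1, so the baits need not be metabolically inert. Yet erasing four real interactions over several days would take a substantial growth defect, which should also affect the six shared partners and show on medium lacking only Trp and Leu. Nothing here suggests that two closely related subunits would differ that much on glucose medium.

I would therefore expect the plates to follow the binding. All 26 pairs should grow similarly without Trp and Leu. When His and Ade are also omitted, the first bait should grow with ten FLZs and the second with six of those ten. That gives six FLZs positive with both, four positive only with the first, and three negative with both, with the negative controls blank. Shared partners may grow to different dilutions, which is only a rough guide to interaction strength. You could reasonably report that the second subunit has a narrower, overlapping set of partners in yeast.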